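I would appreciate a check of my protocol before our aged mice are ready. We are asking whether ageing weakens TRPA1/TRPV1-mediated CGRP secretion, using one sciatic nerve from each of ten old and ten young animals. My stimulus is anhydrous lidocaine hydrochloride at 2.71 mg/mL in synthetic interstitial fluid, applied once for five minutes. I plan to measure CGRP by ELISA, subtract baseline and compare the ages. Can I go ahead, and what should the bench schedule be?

Yes, your plan is sound. This assay misleads when lidocaine is around 30 mM, where healthy nerves release less and channel-independent secretion, partly driven by internal calcium stores, hides even the loss of both channels. Your 2.71 mg/mL, divided by a molar mass of about 271 g/mol, is 10 mM. At that concentration release requires the channels, and losing either removes over 90% of it, so keep your recipe.

1. Prepare synthetic interstitial fluid (SIF) with 1.5 mM calcium and gas it with carbogen.
2. Dissolve 27.1 mg of your anhydrous salt in SIF to a final volume of 10 mL, and confirm pH 7.4.
3. Dissect comparable lengths of nerve, handling old and young animals in the same sessions.
4. Wash each nerve in SIF for 30 minutes at 32°C.
5. Set out four tubes of equal volume per nerve, also at 32°C. Put lidocaine solution in the third and plain SIF in the others.
6. Move the nerve through the tubes in order, leaving it five minutes in each. Keep to your single stimulation, because a second response may be desensitised.
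7. Measure CGRP in all four fractions by ELISA.
8. Subtract tube two from tube three for every nerve, then compare the ages with a Mann–Whitney test.

Read the outcome as you intended. Young nerves should respond strongly, and a smaller increase in old nerves would indicate weaker channel-mediated secretion. If both groups respond strongly and similarly, that argues against a large deficit, although a subtle one could escape detection.

Should the old nerves barely respond, the assay will not tell you whether TRPA1, TRPV1 or both are affected, since losing one is almost as damaging as losing both. It also measures secretion as a whole, so locating a defect in the channels themselves would take follow-up work.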